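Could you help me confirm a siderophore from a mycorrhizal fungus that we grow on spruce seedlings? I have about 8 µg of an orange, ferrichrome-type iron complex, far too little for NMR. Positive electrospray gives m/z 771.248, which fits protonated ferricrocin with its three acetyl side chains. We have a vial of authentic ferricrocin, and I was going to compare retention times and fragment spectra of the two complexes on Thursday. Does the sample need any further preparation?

No, you can run the complex as it is. Extra preparation matters when a ferrichrome carries anhydromevalonyl groups, whose double bonds can be cis or trans. Those isomers have the same mass and fragment similarly while bound to iron, so the metal has to come out before MS/MS can distinguish them. Your mass fits acetyl groups, which have no such geometry, and it lies about 240 Da below that of the anhydromevalonyl isomers ferrirubin and ferrirhodin. Removing the iron would only cost you material.

1. Dissolve a small portion of the sample in your starting mobile phase, and prepare the standard at a similar concentration.

2. Run a blank, the sample, another blank and then the standard on C18, using your usual water and acetonitrile gradient with 0.1% formic acid. This order keeps carryover from the standard out of your sample.

3. Check that both precursors agree with m/z 771.248 within your instrument's normal tolerance. Confirm iron by finding the iron-54 isotope peak 1.995 Da lower, at about 6% of the main peak.

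4. Fragment the protonated complex in both runs with the same isolation width and collision energy. Compare the fragment masses and their relative heights.

5. Mix roughly equal amounts of sample and standard, and inject the mixture. Look for one symmetrical peak without a shoulder.

If the mass, fragments and retention all agree, report ferricrocin, identified against an authentic standard. If they disagree, check first for a coeluting contaminant and then consider a different compound of the same formula.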